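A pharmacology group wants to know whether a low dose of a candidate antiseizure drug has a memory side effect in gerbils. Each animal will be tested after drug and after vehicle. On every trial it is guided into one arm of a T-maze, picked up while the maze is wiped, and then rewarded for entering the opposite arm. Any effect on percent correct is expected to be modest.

Suppose memory for place or direction fails on a fraction f of trials, and recognition of the visited arm rescues a fraction r of those. The animal guesses on the remainder, giving an error rate of f(1 − r)/2. A drug that raises f by d therefore adds only d(1 − r)/2 to that rate. When r is high, real impairment barely shows. Wiping leaves scratches, seams and textures, so r may stay high.

To shrink r, separate the physical arms from their locations. Use a symmetrical cross maze with the far arm blocked. Between sample and choice, turn it 90° or 180°, varying angle and direction unpredictably. Reblock the far arm, start from the same room position, and reward the room location opposite the sample.

Train the stationary task first, then give at least four drug-free rotation sessions. Test both versions under drug and vehicle with matched delays, and test the drug-by-task interaction before calling any effect rotation-specific.

This extends limited evidence from rats, so verify that undrugged gerbils perform well above 50% with rotation.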